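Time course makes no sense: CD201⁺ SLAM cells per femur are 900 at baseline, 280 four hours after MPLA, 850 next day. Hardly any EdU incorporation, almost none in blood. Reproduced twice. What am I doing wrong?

Probably just counting on CD201. The cells are most likely still there at four hours but have temporarily dropped out of your gate. HSCs downregulate EPCR (CD201) transcript and surface protein within four hours of LPS, and positive cells return by the next day. MPLA also acts through TLR4, so it probably does the same. Tripling by the next day with hardly any EdU argues against death and replacement, and the nearly empty blood argues against mobilization.

Start with your existing files. Count lineage-negative c-Kit⁺Sca-1⁺CD150⁺CD48⁻ cells per femur without the CD201 gate, then overlay CD201 intensity across time points. A stable total with more CD201⁻ cells at four hours would largely settle it. If the parent population falls too, look for reduced c-Kit or shifts in CD150 and CD48. Compare counts with and without Sca-1, which rises after TLR4 stimulation and can let progenitors into the next day's gate. Also compare total cells per femur. Some fall is expected as neutrophils leave, but a similar drop across all populations would suggest a recovery or counting problem.

For the next run, stagger injections so that baseline, 4 and 24 hour mice are harvested and stained together, with vehicle controls and an 8 to 12 hour group if you can. Keep cells cold and avoid enzymes. EPCR can also be shed by ADAM17, so if the mechanism matters, process one femur with an inhibitor such as TAPI-1, at around 20 µM, and the other without. Rescue would indicate shedding during preparation, while no rescue fits downregulation or shedding in the mouse. Increased soluble EPCR in marrow fluid would support shedding, but endothelium sheds it too.

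If the cells are missing however you gate, crush the flushed bones and check the spleen, since one blood sample can miss transient trafficking. Should your conclusion depend on functional HSC numbers, competitively transplant equal femur fractions of unsorted baseline and four-hour marrow.

In the meantime, report total SLAM counts, with the dip shown separately as a loss of CD201⁺ phenotype, and avoid sorting on CD201 at four hours, when you could be discarding two thirds of your HSCs.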